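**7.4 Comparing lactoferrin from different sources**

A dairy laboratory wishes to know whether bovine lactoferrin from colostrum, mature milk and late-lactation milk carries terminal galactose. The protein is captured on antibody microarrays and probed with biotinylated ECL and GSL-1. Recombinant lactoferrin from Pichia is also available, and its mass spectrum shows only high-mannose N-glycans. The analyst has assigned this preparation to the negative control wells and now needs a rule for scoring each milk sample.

A negative control must be chosen by what it binds. Although ECL, GSL-1 and EEL are classed as galactose lectins, they can bind yeast protein showing only high-mannose glycans. With ECL and GSL-1, that signal can surpass a galactosylated form's, so a Pichia-based cutoff could score true positives as negative.

Begin by printing an antibody to an unmodified peptide epitope and oxidizing and blocking its glycans. Where the epitope permits, release associated glycoproteins by boiling samples in 0.5% SDS for ten minutes, then dilute into nonionic detergent. Establish equal capture with an antibody probe. Work in the rising part of a dilution series, because concentration can alter rankings and saturation can depress signal.

The decisive step is to prepare negatives from the milk lactoferrin itself. Digest with β1-4-galactosidase for ECL, and with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, or use PNGase F for N-linked ligands. Carry a mock digest alongside, confirm removal by another method and measure capture again. For each lectin, calculate:

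cutoff = mean of replicate digested wells + 3 × their standard deviation

A control reading well above buffer-only spots must be investigated before use. A sample is positive only if it exceeds the cutoff and its signal falls on digestion.

Mannose-rich unknowns can also mislead. Probe every sample with microvirin, or the less selective ConA or GNL, and regard galactose lectin signals as ambiguous wherever these bind. Report galactose only when galactosidase sensitivity or mass spectrometry agrees. Endo H sensitivity points to high-mannose or hybrid glycans, while sugar competition shows only that the lectin's binding site participates.

These safeguards are conventional and have not been validated against this particular effect. The effect itself rests on limited evidence, its mechanism is unproven, and laboratories disagree. Readers should measure their own yeast preparation, which remains usable for any lectin shown not to bind it.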